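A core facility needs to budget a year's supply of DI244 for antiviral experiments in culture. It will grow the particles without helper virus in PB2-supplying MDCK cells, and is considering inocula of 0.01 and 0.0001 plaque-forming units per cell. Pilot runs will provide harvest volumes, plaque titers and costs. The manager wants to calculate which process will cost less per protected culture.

The usual calculation divides cost by total plaque-forming units, which wrongly assumes that every unit protects equally.

A plaque on complementing cells records the ability to multiply there. Protection requires a different ability, interference with standard virus. Thus activity per milliliter equals titer times activity per plaque-forming unit, and titer supplies only the first factor. The second changes with production conditions: at 0.0001, titers remain normal while DI RNA drops and suppression is over tenfold weaker than at 0.01.

Activity must therefore be measured. Add 125 μL of each batch per million non-complementing cells, include a medium-only control, and challenge at multiplicity 0.01, since a high challenge masks differences. Count virus released at 24 hours on non-complementing cells. Then calculate:

Suppression = control virus titer ÷ treated virus titer.

Suppression need not be proportional to dose, so test dilutions to find the batch volume that achieves your required suppression. It follows that:

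Cost per protected culture = run cost × required volume per culture ÷ harvest volume.

Budget for production at 0.01, and finalize the price from that measured volume.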